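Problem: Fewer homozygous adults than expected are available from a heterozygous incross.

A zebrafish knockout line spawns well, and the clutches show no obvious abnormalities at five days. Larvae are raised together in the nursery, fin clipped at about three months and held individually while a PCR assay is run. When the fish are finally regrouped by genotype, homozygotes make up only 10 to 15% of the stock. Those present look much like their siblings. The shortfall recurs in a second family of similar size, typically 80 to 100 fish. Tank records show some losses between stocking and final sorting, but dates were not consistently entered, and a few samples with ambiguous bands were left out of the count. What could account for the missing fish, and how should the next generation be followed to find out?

Most likely the homozygotes are dying in the nursery, where mildly impaired larvae compete poorly for food. Looking normal at five days says little, because they have been living on yolk. Chance is unlikely across two families this size.

Two other causes deserve checking. The ambiguous samples may be mostly homozygotes, or some homozygotes may be miscalled as hets. Mutants may also die during anesthesia, clipping or individual holding, which is easily missed because you count after regrouping. You are only short about 9 to 15 fish per family, so a few of either would matter.

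I'd proceed in this order:

1. Retype the ambiguous samples and some hets alongside known controls, sequencing any that remain unclear. Include clips from fish that died before regrouping. If corrected calls restore 25%, redesign the assay.

2. Genotype about 100 unselected larvae from the next cross at five days, recording earlier deaths. A deficit already present points to the assay or embryonic loss.

3. Stock exact numbers of the remaining siblings, ideally 200 or more. Count them at two, four and eight weeks, and date and genotype every corpse or culled runt. Dead larvae vanish quickly, so also genotype a separate group at four weeks.

4. At three months, compare the ratio among all fish clipped with that among fish alive at regrouping, logging anesthetic time and recovery. A deficit at clipping indicates rearing losses, while one appearing afterward implicates the procedure.

For nursery losses, clip larvae at three days and raise homozygotes separately at low density with plentiful live food, treating controls alike. For procedural losses, anesthetize singly and briefly, watch recovery in aerated water and shorten holding, or try skin swabs.

If they still die, the knockout probably reduces viability itself, so raise twice as many or cross a fertile homozygote to a het. Bear in mind that your surviving adults may be the least affected mutants.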